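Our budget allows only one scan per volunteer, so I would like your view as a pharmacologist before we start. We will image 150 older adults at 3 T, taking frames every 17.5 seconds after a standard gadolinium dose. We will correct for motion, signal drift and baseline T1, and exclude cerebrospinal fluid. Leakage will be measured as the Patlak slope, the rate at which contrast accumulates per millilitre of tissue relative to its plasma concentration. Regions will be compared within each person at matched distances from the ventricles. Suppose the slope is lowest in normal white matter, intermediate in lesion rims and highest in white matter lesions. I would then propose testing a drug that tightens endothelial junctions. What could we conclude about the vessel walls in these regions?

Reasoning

Leakage in ageing white matter is slow, roughly 0.0001 to 0.001 per minute, while plasma flow is about 0.1 millilitres per millilitre of tissue per minute. Even with flow halved in a lesion, delivery would exceed leakage at least fiftyfold, so poor perfusion should not set the slope.

Contrast returning to the blood could flatten the slope more in normal tissue, which has less extracellular space. But dividing those leakage rates by an extracellular fraction of 0.2 gives equilibration times of three hours or more. Over a scan of perhaps twenty minutes, the bias is about five percent at worst. Frames every 17.5 seconds are also ample for such slow uptake.

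The slope therefore approximates wall permeability multiplied by vessel surface area per millilitre, and I need to know whether that area is constant. For cylinders, area is twice the volume divided by the radius, so a capillary volume of 1.5% and a radius of 3 micrometres give 100 square centimetres per millilitre. At 2%, identical walls would produce a slope one third higher, comparable to a plausible regional difference. Lesions can lose capillaries, while surviving vessels may dilate or become tortuous, and rims may differ from cores. Results on these changes are mixed, with some labs finding higher plasma volume in these regions and others lower. Vessel loss would understate the wall defect, whereas extra surface could imitate one. Matching distance from the ventricles does not equalise this.

The Patlak intercept estimates plasma volume, which helps, but dividing by it leaves twice the permeability over the radius, so calibre still matters.

I am confident that your gradient would show more leakage per volume of tissue, but alone it would not rank the walls by permeability. Before scanning, I would add vessel size imaging to the same session, after the leakage acquisition, and combine it with the intercept to approximate surface area. A gradient that survives this adjustment would support leakier walls and make the drug worth testing, although it could reflect transport through endothelial cells as well as loose junctions.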